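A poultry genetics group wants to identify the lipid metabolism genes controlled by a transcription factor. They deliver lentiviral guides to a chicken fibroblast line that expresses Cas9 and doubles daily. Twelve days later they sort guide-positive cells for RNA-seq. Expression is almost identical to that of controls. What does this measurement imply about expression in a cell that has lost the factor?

Twelve doublings allow considerable competition, even among guide-positive cells. Let a fraction f be null, expressing a target at r times normal. The remainder contribute 1 − f, giving

pooled fold change ≈ 1 − f + fr.

For r = 0.25, expression drops 30% at f = 0.4, but only 7.5% at f = 0.1. Overgrowth shrinks f, and compensation pushes r towards 1. Either erases the signal, making this negative inconclusive.

Therefore resample near day 4, or day 2 for essential factors. Fading is not universal, so compare early and late harvests directly.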